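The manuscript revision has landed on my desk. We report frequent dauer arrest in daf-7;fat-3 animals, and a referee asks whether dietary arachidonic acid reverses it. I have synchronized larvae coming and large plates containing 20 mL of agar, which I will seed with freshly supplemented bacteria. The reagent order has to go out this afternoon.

The referee says "acid", but my order should say methyl arachidonate. In freshly supplemented food, the ester can lower dauer numbers where the unesterified compound does not, so taking the request literally risks publishing a false negative. Reaching 50 µM across 20 mL takes 10 µL of a 100 mM ethanol solution, blended into the bacteria immediately before plating. Vehicle lawns need that much ethanol too. This preference rests on limited evidence, so I'll buy some free acid for a side-by-side check and specify both forms in our reply.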